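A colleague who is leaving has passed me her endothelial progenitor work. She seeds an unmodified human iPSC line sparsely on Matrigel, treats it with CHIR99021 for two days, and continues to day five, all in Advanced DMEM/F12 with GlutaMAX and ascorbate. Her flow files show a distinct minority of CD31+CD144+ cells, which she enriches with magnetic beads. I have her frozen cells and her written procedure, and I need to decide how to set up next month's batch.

The line is unmodified, and CHIR99021 drives the differentiation. These cells therefore pass through mesoderm by Wnt activation, with no ETV2 transgene involved.

Sparse seeding in Advanced DMEM/F12 would worry me if I were converting pluripotent cells with doxycycline-induced ETV2 alone. In that setting the medium gives poor purity, its insulin works against the result, and the remedy is a nearly confluent monolayer in plain DMEM/F12. That advice does not automatically carry over to a protocol that makes mesoderm first. Her medium and seeding density belong to exactly this small-molecule route, and a mixed population that needs enrichment is its normal product.

I will run the procedure as written. I will thaw the cells, let them recover, seed at her density, give her CHIR99021 dose for two days, and keep feeding Advanced DMEM/F12 with GlutaMAX and ascorbate. On day five I will count the harvest, stain a sample for CD31 and CD144, and enrich with beads. A second stain after enrichment will tell me whether the batch is comparable to hers.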